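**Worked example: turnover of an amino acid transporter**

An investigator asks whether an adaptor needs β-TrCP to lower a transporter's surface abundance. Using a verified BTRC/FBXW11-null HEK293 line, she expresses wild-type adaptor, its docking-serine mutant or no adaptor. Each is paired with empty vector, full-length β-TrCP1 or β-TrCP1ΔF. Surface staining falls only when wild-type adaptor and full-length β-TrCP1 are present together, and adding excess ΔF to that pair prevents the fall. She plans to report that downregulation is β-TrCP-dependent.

Ligase dependence is commonly inferred from an inactive serine mutant and an inhibitory ΔF construct. That reasoning can fail when both are tested on top of endogenous β-TrCP. Each makes the same motif unavailable to all its partners, so the experiment never shows what an accessible motif can do without the ligase.

Here it does. BTRC and FBXW11 encode the two β-TrCP paralogs, and the host line lacks both. In the sample containing wild-type adaptor and empty vector, the motif is intact and uncovered, and any other partner is free to bind. The adaptor nevertheless does nothing until full-length receptor is supplied. The straightforward interpretation is correct, and ordinary analysis can proceed.

1. Gate on live, single, transfected cells, using the same criteria throughout, and subtract background staining from each median fluorescence.
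2. Confirm comparable expression of the two adaptor forms, as for any mutant comparison.
3. Within each receptor condition, divide the signal with adaptor by the signal without adaptor. This removes any effect of β-TrCP itself on baseline transporter levels. A ratio of one indicates no downregulation.
4. Plot wild-type and mutant ratios side by side for independent transfections. Estimate their difference, with a confidence interval, both with and without full-length receptor.
5. Report that motif-dependent downregulation requires β-TrCP in this line. Cite the restoration by full-length receptor as the main evidence, with ΔF inhibition as a consistent observation.

No siRNA experiment is needed, because there is no endogenous receptor left to deplete. The conclusion should remain tied to what was measured, however. A claim about degradation would need measurements of total transporter and its turnover, and a claim about function would need an uptake assay. Evidence on how well such requirements carry between cell lines is sparse, and laboratories have reached differing answers, so repeat the comparison before extending the result to another cell type.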